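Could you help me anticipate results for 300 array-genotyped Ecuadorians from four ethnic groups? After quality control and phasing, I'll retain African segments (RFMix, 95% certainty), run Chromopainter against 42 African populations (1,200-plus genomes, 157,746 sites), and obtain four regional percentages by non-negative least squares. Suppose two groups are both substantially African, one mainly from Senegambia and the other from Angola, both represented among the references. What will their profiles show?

The two groups should have clearly different profiles. The group of mainly Senegambian descent will have its largest share in the region containing your Senegambian references, and the Angolan-derived group will have its largest share in the region containing Angola. Both will show smaller contributions from other regions, with some variation between individuals.

The point worth weighing is whether related African references could be confused badly enough to put ancestry in the wrong region. That happens mainly when sources have nearly identical copying profiles, or when the true source is missing and the fit has to build a substitute. Neither applies to this contrast. Senegambians and the Bantu-speaking peoples of Angola have been largely separate for thousands of years, and both are in your panel. Their allele frequency differences are modest, but haplotype sharing summed over 157,746 sites provides ample information to distinguish them. The least-squares step also accounts for the background copying that related populations share, and swaps between close neighbours within a region disappear when you add them into regional totals.

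Some spillover will remain. A little Angolan ancestry may be assigned to Bantu-speaking references elsewhere, and a little Senegambian ancestry to other West Africans. This makes the exact percentages approximate and components of a few percent hard to interpret, but it should not erase or reverse the main difference. Because both groups are substantially African, the 95% RFMix threshold should also leave plenty of sequence per person, and group averages will be steadier still.

Read the percentages as shares of each group's retained African ancestry. On that scale, one profile will be predominantly Senegambian and the other predominantly Angolan, reflecting a real difference in their origins.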